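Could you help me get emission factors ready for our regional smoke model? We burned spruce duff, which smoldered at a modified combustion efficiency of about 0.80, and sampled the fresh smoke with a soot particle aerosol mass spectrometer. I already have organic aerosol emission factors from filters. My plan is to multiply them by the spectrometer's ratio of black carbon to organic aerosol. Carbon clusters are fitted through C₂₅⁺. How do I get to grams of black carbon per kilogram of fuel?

Count only C₁⁺–C₄⁺ as black carbon (BC), or your emission factors could be roughly ten times too high. In smoldering smoke, the laser probably chars organics into larger clusters. C₅⁺ contributes most, so exclude it too.

Calculate BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), using nitrate-equivalent signals, a relative ionization efficiency (RIE) for those four ions, and collection efficiency (CE). Divide by organic aerosol from the same laser-on periods, then multiply by your organic emission factor. Support for this cutoff is limited, so check the ratio against thermal-optical filters first.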